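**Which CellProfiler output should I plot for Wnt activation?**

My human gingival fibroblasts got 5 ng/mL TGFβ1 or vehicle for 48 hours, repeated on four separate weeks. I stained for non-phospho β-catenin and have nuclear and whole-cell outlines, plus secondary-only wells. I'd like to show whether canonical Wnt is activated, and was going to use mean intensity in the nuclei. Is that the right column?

**Best answer**

When a cell accumulates β-catenin everywhere, its nucleus and cytoplasm brighten together, whether or not Wnt target genes are on. TGFβ can have this effect in fibroblasts, including on the non-phospho pool, so your column could give you a false positive.

Create a cytoplasm object by subtracting the nucleus from the cell, then work out this value per cell:

`(nuclear mean - nuclear blank) / (cytoplasmic mean - cytoplasmic blank)`

The blanks are the same compartments measured in your secondary-only wells. Dividing removes the shared increase and leaves nuclear enrichment. Summarise each week separately, make a paired comparison with vehicle, and plot the two intensities as well.

If your nuclei are brighter and the ratio is higher, you have evidence for activation. If everything is brighter but the ratio is unchanged or dips, you have only shown more protein.

Not every lab sees the same thing, and the support comes mostly from one intestinal line. Make sure APC siRNA moves the ratio in your gingival cells, and see whether AXIN2 qPCR agrees with the images.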